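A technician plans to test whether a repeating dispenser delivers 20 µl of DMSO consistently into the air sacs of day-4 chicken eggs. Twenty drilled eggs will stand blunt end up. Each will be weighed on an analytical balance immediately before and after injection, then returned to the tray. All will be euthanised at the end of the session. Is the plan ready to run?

Model answer: Dosed specimens are left waiting, which can injure tissue held near a concentrated liquid. Early embryos reportedly die more often after even minutes upright, probably because they float just beneath the injected solvent. A survival study would therefore need each egg sealed and laid horizontally at once.

These embryos may well be harmed too. However, the only result is the mass added, which is recorded before the wait begins. Later injury cannot change it, and no embryo is needed afterwards.

The plan can run as written, upright tray included. The technician should divide each mass gain by the density of DMSO, about 1.10 mg/µl, and report the mean volume and its spread, expecting about 22 mg per injection.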